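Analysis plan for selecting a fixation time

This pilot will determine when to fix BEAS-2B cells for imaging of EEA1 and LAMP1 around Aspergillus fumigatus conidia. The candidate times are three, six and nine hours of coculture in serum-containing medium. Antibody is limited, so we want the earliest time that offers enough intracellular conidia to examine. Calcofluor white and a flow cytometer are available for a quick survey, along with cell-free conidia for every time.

Candidate times will be ranked by direct counts of conidia within cells. A calcofluor exclusion survey would point us to the wrong one: at three hours most conidia in this coculture already test negative, yet z-stacks show no entry. Time-matched conidia in the same medium lack host cells and do not correct that impression. We would spend our antibody on spores with no endosome around them.

Pilot coverslips will receive conidia labeled in advance with calcofluor, although it is uncertain whether such labeling influences uptake. Following fixation, a 30-minute incubation in 5 µg/mL fluorescent wheat germ agglutinin will define the cell surface. Confocal stacks will extend through the whole monolayer, and a conidium will qualify only if it is within a cell in all three axes.

We will tabulate internal conidia per field and as a percentage of cell-associated conidia. Only a small minority should be expected inside at six to nine hours, so we will allow for many fields. Marker staining will go ahead at the earliest time whose stacks supply enough enclosed conidia.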